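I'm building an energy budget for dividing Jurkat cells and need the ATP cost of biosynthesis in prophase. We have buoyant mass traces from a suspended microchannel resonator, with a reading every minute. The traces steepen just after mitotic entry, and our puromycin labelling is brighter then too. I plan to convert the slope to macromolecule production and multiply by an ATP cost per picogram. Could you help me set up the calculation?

First establish how much of that slope is biosynthesis. Cells swell on entering mitosis, and solutes accompanying the water can register as mass. Your budget would charge them as macromolecules. Brighter labelling does not rule this out, since translation can rise alongside swelling without causing the extra gain.

Repeat the weighing with vehicle or 10 µM EIPA, a sodium–proton exchange inhibitor, present from one to four hours before mitosis onward. Confirm by volume or density that swelling is suppressed, and check that G2 growth is preserved. For each cell, fit the last 30 minutes of G2 and the first 15 of mitosis, dividing each slope by its window's mean mass.

Then compare prophase translation with and without EIPA, using ten-minute O-propargyl-puromycin pulses normalised to G2 cells in each sample. If translation is unchanged, base your ATP conversion on the inhibited rate, remembering that it is net of secretion. If translation falls, the contributions remain unresolved, and so does your budget.

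This control has had little testing, and cell lines differ, so measure the correction in your own stock.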